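An ingredient supplied in great excess can change a process through effects that would be negligible in small amounts. Pyridine, for example, is the customary solvent for joining sugars to alcohols through phosphate. With reactive sugars it can displace the activated phosphorus group and waste material, so chemists substitute the bulkier 2,6-lutidine.

Phosphate buffer can be equally intrusive in bacterial cultures. A concentration that permits normal growth by itself can sharply increase inhibition by organic acids, possibly by raising ionic strength. In each case the medium looks innocent until it meets a susceptible system.

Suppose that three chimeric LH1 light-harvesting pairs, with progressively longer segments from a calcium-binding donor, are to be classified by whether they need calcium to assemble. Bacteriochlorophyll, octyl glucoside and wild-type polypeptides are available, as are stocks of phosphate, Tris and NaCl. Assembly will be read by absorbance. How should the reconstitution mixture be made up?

The excess here will be buffer ions, and the least stable chimera corresponds to the reactive sugar or acid-stressed culture. Though its mechanism is unknown and the evidence limited, salt can extinguish such a chimera's calcium-free assembly at about 0.06 M ionic strength, placing it in the wrong class. Choosing the buffer with wild type would miss this, since wild type tolerates even 50 mM phosphate, at 0.12 M.

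Unlike the solvent problem, this one is not cured by substitution alone, because 50 mM Tris with 50 mM NaCl still reaches 0.065 M. Aim for roughly 0.02 M or less by dissolving 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, without salt. Add pigment to each pair, dilute octyl glucoside from 0.9% to about 0.64%, and chill portions to 4 °C with and without 5 mM CaCl₂. Classify from these samples, then raise the salt to find each construct's tolerance.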